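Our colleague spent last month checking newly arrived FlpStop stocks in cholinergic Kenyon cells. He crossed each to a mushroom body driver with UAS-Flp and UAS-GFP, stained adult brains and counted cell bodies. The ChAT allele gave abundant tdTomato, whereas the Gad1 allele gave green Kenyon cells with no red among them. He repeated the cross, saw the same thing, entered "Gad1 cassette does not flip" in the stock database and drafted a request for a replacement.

Cross the Gad1 allele to nSyb-GAL4 with UAS-Flp before replacing anything. That gives the cassette a chance to report in GABAergic neurons, where its host gene is active. A healthy stock should label many neurons in a reproducible pattern, though not the entire brain. If this cross is dark too, check the stock and the crossing scheme.

The original test was likely to be blank even with a perfect allele. Kenyon cells do not use GABA as their transmitter, and a UAS reporter inside a silent gene can apparently be shut down with it. Repeating the same pairing cannot separate this from a defective cassette. His ChAT result is useful, however, because it shows that the driver, Flp and staining work.

If the broad cross labels, he should keep the stock and record zero double-positive cells out of the GFP-positive total for each brain, specifying the cell type. "Does not flip" goes beyond his data. The silencing explanation is tentative, and only a direct assay, such as orientation-specific PCR on sorted Kenyon cells, would show whether inversion occurred.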